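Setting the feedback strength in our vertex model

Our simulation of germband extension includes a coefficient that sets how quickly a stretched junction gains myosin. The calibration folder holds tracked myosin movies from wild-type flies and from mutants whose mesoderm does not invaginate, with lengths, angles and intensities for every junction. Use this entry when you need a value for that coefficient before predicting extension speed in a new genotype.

The customary approach tunes the coefficient to reproduce the gap in axis-projected polarity, but this can overestimate feedback. Invagination turns myosin-rich junctions dorsoventrally, and the fit credits that turning to recruitment.

1. Register movies to extension onset and use matched imaging, so that timing and brightness offsets are not fitted as feedback.
2. Describe each cell's junction intensities by I(θ) = m + a·cos2θ + b·sin2θ, with θ relative to the anteroposterior axis. This captures polarity in any direction.
3. Convert to A = √(a² + b²) before pooling cells, because pooled coefficients shrink when cells are misaligned.
4. Calibrate against the genotype differences in A and dA/dt, processing simulated cells identically. This matters most, since rotating a cell leaves A unchanged.
5. Use the absolute value of δ = ½·atan2(−b, −a) to test the model's mechanics separately, because it reports alignment.
6. Resample whole embryos and carry the coefficient's interval into predictions, since weak feedback may be indistinguishable from none.
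7. Check predicted density gains on stretching junctions in held-out movies, because support for this feedback is inconsistent across laboratories.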